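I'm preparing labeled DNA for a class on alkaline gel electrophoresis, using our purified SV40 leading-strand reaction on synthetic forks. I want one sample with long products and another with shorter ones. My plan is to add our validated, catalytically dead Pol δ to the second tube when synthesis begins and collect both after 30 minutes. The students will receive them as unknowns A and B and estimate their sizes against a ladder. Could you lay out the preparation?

Your plan is suitable, and one collection time is all it needs. A late sample becomes misleading when someone uses it to decide whether free polymerase forces a working enzyme off the DNA. Your students are only measuring how long the finished strands are, which is exactly what that sample shows. Dead Pol δ limits length by blocking the additional extension that free active enzyme would otherwise supply.

1. Make one assembly mixture, large enough for both samples, in your usual replication buffer. Use 1.5 nM forks, 30 nM each of large T-antigen, active Pol δ and ΔN-RFC, and 100 nM each of PCNA and RPA.

2. Pre-assemble at 37°C according to your normal procedure. Keep the dead enzyme out at this stage, since adding it before assembly inhibits synthesis and would leave you with less labeled DNA.

3. Divide the mixture between two tubes. Start tube A with your labeled nucleotide mix and a volume of enzyme storage buffer equal to the addition in tube B.

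4. Start tube B with the same nucleotide mix plus dead Pol δ at a final concentration of 30 nM. Its strands will grow normally at first and then stop.

5. Incubate both for your planned 30 minutes and quench with EDTA. Remove protein and unincorporated label with your standard cleanup, then divide the DNA into portions for the class.

6. Have the students mix each portion with alkaline loading buffer and run it next to a ladder treated the same way. They should plot the logarithm of marker length against migration distance and read the samples from that curve.

Each sample will contain a spread of lengths, so ask the class to give the center and approximate range of each smear and to identify which unknown contains the shorter DNA.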